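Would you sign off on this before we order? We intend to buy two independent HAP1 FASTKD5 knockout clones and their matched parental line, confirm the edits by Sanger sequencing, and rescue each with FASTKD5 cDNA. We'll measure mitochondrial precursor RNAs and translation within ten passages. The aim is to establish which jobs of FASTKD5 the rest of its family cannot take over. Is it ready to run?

Most reviewers would ask about clonal artefacts, which two clones and a rescue cover well.

What remains uncovered is that your conclusion concerns proteins you never measure. Failure to substitute means little unless the substitutes were available, and controls built on one background are all blind to whatever that background lacks.

In HAP1, FASTKD2 can be undetectable before any editing. Other laboratories appear to find it, so you can't assume either state. If it's missing, you could credit FASTKD5 with a unique job that FASTKD2 would otherwise share.

Get the parental line first, and test all six members by RT-PCR and immunoblot, using 143B to show that the FASTKD2 assays work. Load whole-cell lysate and enriched mitochondria, with a mitochondrial loading control. Should FASTKD2 be absent, either confine your claim to the expressed relatives or restore it in both parent and knockouts.

When the clones arrive, repeat the blots, watching for increases as well as decreases. Add the processing factors MRPP1 and ELAC2, since FASTKD5 loss can lower both, along with FASTKD3, making part of the phenotype indirect. Check that your rescue brings these back too.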